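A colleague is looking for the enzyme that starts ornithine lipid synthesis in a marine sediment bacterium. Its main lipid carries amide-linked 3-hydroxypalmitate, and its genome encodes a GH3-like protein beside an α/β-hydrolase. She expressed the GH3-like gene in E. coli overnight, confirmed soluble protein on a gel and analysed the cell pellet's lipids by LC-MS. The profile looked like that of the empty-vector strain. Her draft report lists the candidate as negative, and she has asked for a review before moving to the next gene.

Retest the candidate in crude lysate supplied with ATP, magnesium, ornithine and free fatty acid before rejecting it. An active GH3-like enzyme can make nothing detectable in living E. coli. A shortage of free fatty acid is a plausible, unproven reason, and feeding the culture may not help because incoming acids become acyl-CoA.

She should include ordinary palmitate too. The 3-hydroxy acid suggested by the native lipid can give a far weaker signal, so using it alone risks another false negative.

1. Prepare cell-free extracts of the expression and empty-vector strains at about 1.5 mg/mL protein.
2. In separate tubes, dry 10 µL of 200 mM palmitate or 3-hydroxypalmitate with 100 µL of 0.1% Triton X-100. Resuspend in Tris buffer and sonicate for 20 minutes.
3. Bring each to 200 µL, including 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. For LC-MS, 1 mM ornithine is a sensible but untested start.
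4. Incubate at 30°C for 30–60 minutes. Add 500 µL methanol and 250 µL chloroform, finish a Bligh–Dyer extraction and pool the organic phases of several replicates.
5. Search for N-palmitoyl ornithine at [M−H]⁻ 369.312 or [M+H]⁺ 371.327. The hydroxy product is 15.995 heavier. In hydroxy acid reactions, also seek diacylated lipid, since host enzymes seem to add some second chain.
6. Accept a product only if the vector control lacks it and it drops sharply when ATP, magnesium or fatty acid is left out.
7. Follow a hit by varying the chain length and amino acid. Then add lysate containing the neighbouring hydrolase to a hydroxy acid reaction. Mature lipid should dominate if the pair completes the pathway. Confirm by deletion in the native bacterium if feasible.

This recipe rests on one enzyme in crude extract, with preferences judged qualitatively, so her own comparison of the acids should guide later work. For now, the report should call the candidate unresolved.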